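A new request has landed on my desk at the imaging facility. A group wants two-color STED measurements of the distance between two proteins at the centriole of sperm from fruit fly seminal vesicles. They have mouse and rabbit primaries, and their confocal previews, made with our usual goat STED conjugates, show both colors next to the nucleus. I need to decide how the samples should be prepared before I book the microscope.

Goat and donkey IgG conjugates usually bind near the mature Drosophila sperm centriole on their own, across dyes and target species. Better resolution could simply give me a precise distance between two artifacts. I will order anti-mouse and anti-rabbit VHH nanobodies carrying STED dyes. Only a few nanobodies have been tried here, so each gets a primary-free slide at matching settings. I must read those on mature sperm, because spermatocytes could hide the trouble. Both primaries remain mammalian IgG, so I also want nonimmune controls and genetic confirmation before measuring anything.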